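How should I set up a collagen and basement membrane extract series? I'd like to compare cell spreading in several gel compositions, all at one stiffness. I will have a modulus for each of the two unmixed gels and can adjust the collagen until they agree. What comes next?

People usually match the two ingredients and then mix, but that does not ensure matched mixtures. Dilute oligomeric collagen becomes softer when equally stiff Matrigel makes up half or three quarters of the volume, and the reason is still open. The pattern isn't established for other formulations, so check yours. Pick a tolerance, then measure the storage modulus, G′, of both ingredients and every ratio, even 25% extract. Anything outside tolerance needs a new recipe and another measurement, or a statement that stiffness confounds your spreading results.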